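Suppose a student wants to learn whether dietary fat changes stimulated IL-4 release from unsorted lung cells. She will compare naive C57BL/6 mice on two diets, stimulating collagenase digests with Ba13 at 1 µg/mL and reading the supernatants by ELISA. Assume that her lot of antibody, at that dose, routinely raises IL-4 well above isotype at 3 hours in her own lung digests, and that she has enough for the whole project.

**1. Does she need a different stimulus?**

No. The concern with Ba13 is that, at 1 µg/mL, it can leave cytokine release at control levels in naive C57BL/6 lung digests that respond to the anti-FcεRIα antibody MAR-1. Laboratories get different results, so anyone establishing the assay should compare both antibodies with isotypes on a digest of their own. She already has the evidence that matters, because the same lot and dose raise her target cytokine in her preparation. Ba13 alone is suitable.

**2. How should she carry out the experiment?**

She should perfuse and mince each lung, then digest it in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I. Digestion takes 45 minutes at 37°C, with passage through an 18-gauge needle at 30 minutes. Next she filters at 70 µm, lyses the red cells, and counts basophils and other FcεRIα-positive cells, including mast cells, by flow cytometry.

She then seeds a 96-well plate with one million cells per well in 200 µL of DMEM with serum. Both diet groups get unstimulated wells, isotype wells and wells with Ba13 at 1 µg/mL, so that a shift in baseline cannot pass for a change in response. At 3 hours, she removes the supernatants for ELISA.

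**3. What can she conclude from the readings?**

IL-4 above isotype shows activation, and subtracting each mouse's isotype value from its Ba13 value gives the induced release. That figure describes the mixed population. Other cells may contribute, so crediting it to basophils would take depletion or purification. Her question is about unsorted lung cells, however, so she should keep Ba13 and compare induced IL-4 between the diets.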